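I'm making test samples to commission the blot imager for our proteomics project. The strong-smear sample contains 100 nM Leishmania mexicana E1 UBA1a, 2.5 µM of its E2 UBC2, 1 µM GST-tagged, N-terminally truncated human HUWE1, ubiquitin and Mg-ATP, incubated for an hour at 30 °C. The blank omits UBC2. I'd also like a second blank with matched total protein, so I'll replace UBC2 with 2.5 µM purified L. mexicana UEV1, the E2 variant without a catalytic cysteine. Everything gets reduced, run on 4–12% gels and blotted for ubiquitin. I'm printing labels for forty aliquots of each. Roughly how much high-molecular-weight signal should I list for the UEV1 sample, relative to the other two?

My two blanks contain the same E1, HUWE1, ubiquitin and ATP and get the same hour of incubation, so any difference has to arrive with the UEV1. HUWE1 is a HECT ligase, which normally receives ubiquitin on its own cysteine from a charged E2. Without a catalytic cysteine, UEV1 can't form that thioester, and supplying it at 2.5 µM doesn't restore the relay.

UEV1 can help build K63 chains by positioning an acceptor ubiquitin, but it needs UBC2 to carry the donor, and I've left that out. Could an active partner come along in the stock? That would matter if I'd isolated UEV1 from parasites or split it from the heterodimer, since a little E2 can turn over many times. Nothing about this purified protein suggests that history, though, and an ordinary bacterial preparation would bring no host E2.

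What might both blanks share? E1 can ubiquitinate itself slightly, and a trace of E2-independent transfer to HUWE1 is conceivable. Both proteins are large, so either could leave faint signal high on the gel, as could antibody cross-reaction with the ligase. My HUWE1 is N-terminally truncated, though, as well as GST-tagged and paired with another organism's proteins. Can I count on it to follow the normal relay? It has lost regions that might restrict its interactions, and I'm offering it 2.5 µM of a protein shaped like an E2. Calling any bypass a shared trace assumes UEV1 does nothing to the ligase, and the tube without UBC2 can't test that.

I couldn't get from there to the size of the effect, and ordinary ubiquitin chemistry would still favor a quiet lane. The exception only emerges when the mixture is actually run. This form of HUWE1 can produce substantial polyubiquitin with UEV1 despite the missing cysteine, while staying clean when neither UEV1 nor UBC2 is present. The mechanism is unresolved, and the evidence is too slight to support a percentage.

I'll list the UEV1 aliquots as "smear expected, broadly like UBC2, well above blank." They are unlikely to serve as a second blank. Since the strength is uncertain, I'll run the three samples on one gel before labeling forty of each.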